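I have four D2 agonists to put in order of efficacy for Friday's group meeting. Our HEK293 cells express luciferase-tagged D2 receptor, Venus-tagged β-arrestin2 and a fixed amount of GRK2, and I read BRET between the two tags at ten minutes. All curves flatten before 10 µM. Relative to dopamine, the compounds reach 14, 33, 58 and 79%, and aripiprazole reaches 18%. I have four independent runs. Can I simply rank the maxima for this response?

Yes, rank them by their maxima. Plateaus become misleading when a strongly amplified readout, such as D2 activation of GαoA, lets weak agonists reach the same ceiling as dopamine. Your tags report arrestin binding directly to the receptor, which involves little amplification, and aripiprazole's low plateau confirms that the assay separates weak agonists from strong ones.

For each run, subtract vehicle, normalise to that run's dopamine maximum and fit a logistic curve with a free top. Average the four fitted tops for each compound and show their confidence intervals. Compare compounds with an analysis of variance that treats run as a block, correcting for multiple comparisons. The order is 79, 58, 33 and 14%, with any pair that cannot be separated statistically marked as unresolved.

Label the slide as efficacy for arrestin recruitment at ten minutes with added GRK2, and list the EC50 values separately. Exact percentages vary between labs and with GRK2 expression, so check that aripiprazole stayed similarly partial in all four runs. You need no further experiment for this ranking.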